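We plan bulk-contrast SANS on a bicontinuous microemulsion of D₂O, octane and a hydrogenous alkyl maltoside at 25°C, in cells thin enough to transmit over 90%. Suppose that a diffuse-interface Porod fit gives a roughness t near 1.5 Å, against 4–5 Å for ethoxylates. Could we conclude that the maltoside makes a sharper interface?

Multiple scattering is the usual worry, but such high transmission keeps it small. What matters more is that the interface's shape is dictated to the fit. Whatever a model leaves out gets charged to its adjustable numbers. Dividing a rat's pause after eating by meal size, for instance, ignores food already in the gut, and so credits small meals with too much satiety.

Here the model allows one blurred step between oil and water. Bulky hydrated sugars probably add a third level, whose extra high-q scattering offsets the damping.

Sharpness therefore doesn't follow: with such headgroups, t can come out low and the specific interface S/V high. Subtract an independently constrained background and plot q⁴exp(q²t²)I against q. Then calculate (d/2)(S/V)/[φ(1−φ)] from the peak's period d and the oil fraction φ. Values above 6–7 suggest inflation. If the plot has a plateau, report t and S/V as apparent. Otherwise, withhold them.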